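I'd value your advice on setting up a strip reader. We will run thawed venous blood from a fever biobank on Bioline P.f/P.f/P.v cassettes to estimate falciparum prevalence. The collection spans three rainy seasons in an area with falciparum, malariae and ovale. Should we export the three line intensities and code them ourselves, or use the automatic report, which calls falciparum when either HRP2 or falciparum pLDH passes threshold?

The automatic report assumes that a label means the same thing in every population. Away from where it was characterized, a label can pick out something else entirely. One mouse reporter line marks fast-firing neurons in the neocortex, yet slower cells of another kind in olfactory cortex.

Your pLDH line separates falciparum from vivax, but your freezer may hold two further species, so the report risks overstating falciparum. Read by eye, malariae and ovale appear mostly to give that line alone. Not all groups find this, and it needs verifying with thawed blood and your reader.

Export the lines. Code falciparum pLDH alone as "malaria positive, species unresolved", counting it toward overall malaria but toward no falciparum estimate, however preliminary. Don't try raising the threshold, because malariae can give the darker line. Send those samples for four-species PCR, tabulate what they contain, and add only the confirmed ones to your falciparum total.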